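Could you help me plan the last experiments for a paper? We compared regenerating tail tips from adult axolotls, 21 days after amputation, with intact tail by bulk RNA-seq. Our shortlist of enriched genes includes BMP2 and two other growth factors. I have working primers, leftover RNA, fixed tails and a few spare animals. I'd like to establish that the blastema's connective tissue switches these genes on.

A bulk profile pools RNA from every cell in the piece, so enrichment can reflect either changed expression or a changed mixture of cells. Your mixture includes nucleated erythrocytes. In adult newts, these carry growth factor transcripts, including BMP2, and gather in blastema vessels. Your sequencing cannot distinguish that from induction in connective tissue. The evidence is from one newt species, and results differ between labs, so check it in axolotl as follows.

1. Assay all three targets in whole blood, regenerating tail and intact tail together.

2. If blood is positive, separate erythrocytes from leukocytes. The newt recipe is to wash cells on a 15 µm mesh, then spin the retained cells through 30% Ficoll at 100 g for 20 minutes. Adjust for axolotl cell size and verify purity microscopically. Repeat the assay, including controls without reverse transcriptase to reveal genomic DNA.

3. Put most of your effort into in situ hybridization at day 21. Identify erythrocytes and vessel walls, and score whether each positive cell lies inside a vessel. A stained nucleus does not make a cell connective tissue. Include negative controls for autofluorescence. Antibodies are less useful here, because secreted proteins can leave their source.

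4. For a supporting estimate, measure an adult globin transcript in every sample. Using linear quantities, calculate erythrocyte share ≈ (target/globin in purified erythrocytes) ÷ (target/globin in tissue). This is unvalidated and assumes that circulating and local erythrocytes are alike. Maturity and nearness to the wound may break that assumption, so compare the answer with your sections.

Until the transcripts are localized, describe them as enriched in whole tail tissue, potentially from resident cells or accumulated erythrocytes. If erythrocytes do contribute, report that as a finding. They may have a function there, although no requirement for regeneration has been shown.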